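Anyone testing a DNA damage sensor would assume that plenty of peroxide guarantees a strong signal. Today's reading says otherwise for split-luciferase sensors of poly(ADP-ribose). Conventional doses suppress the light while that damage-induced polymer is still there, possibly by oxidative interference. The broader point is that an experimental treatment may silence the messenger.

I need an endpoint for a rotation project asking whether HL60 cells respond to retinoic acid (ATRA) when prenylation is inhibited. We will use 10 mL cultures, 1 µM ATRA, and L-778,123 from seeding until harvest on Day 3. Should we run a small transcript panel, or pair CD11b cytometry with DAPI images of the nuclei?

Cytometry asks the treated cell to deliver its own message, and anything that interrupts delivery will look like a missing response. For peroxide, I can read L-778,123, and for light, surface CD11b, which probably fails to arrive because vesicle transport needs prenylated proteins. The compound happens to keep nuclei round as well. Stain and images would both say "blocked" about cells that are differentiating.

So the panel wins: ITGAM, ITGB2 and JAML, compared with untreated, compound-only and ATRA-plus-vehicle cultures. We will confirm with a washout at 24 hours, which permits surface markers and respiratory burst without restoring lobes. Since our ATRA is below 5 µM, I must check that the vehicle washout differentiates, and otherwise return ATRA to both washed arms.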